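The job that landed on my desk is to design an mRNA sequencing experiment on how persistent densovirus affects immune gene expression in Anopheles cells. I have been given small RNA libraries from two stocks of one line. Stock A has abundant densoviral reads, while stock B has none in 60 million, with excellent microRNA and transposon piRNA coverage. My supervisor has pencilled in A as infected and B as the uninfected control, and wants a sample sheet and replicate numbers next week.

Everything rests on B being uninfected, and I do not know that yet. Mosquito cells can harbour densovirus without yielding viral small RNAs, even when a sister stock yields plenty. If both stocks are infected, I would be attributing their differences to a virus they share, and no number of replicates would fix that. B's host reads only validate its library. The evidence for complete misses is slim and gives no frequency, so I need to check these particular cells.

1. I will harvest both stocks at the passage intended for the experiment, however healthy they look.
2. I will split total RNA from each into untreated, DNase-treated and RNase-treated portions, because densoviral DNA can come through an RNA extraction.
3. I will make random-primed cDNA and run PCR for two viral amplicons and a ribosomal protein gene, with positive, no-template and no-reverse-transcriptase controls. This is the step that decides the design.
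4. I will count signal that survives DNase and requires reverse transcriptase as transcripts. Signal surviving RNase means DNA, which I can check by PCR on extracted DNA.
5. I will plot A's viral reads by position and strand, separately for 18–23 nt and 24–32 nt. A 21-nt peak on both strands suggests processing of double-stranded viral RNA. Mostly antisense piRNAs from a narrow region could come from an integrated fragment.
6. I will check that the amplicons agree and, if integration seems possible, amplify outside the piRNA-producing segment.
7. I will log infection status and small RNA response separately. B starts as "undetermined; no viral small RNAs detected."

A controlled negative makes B "virus not detected" and a candidate control. A confirmed positive overrides its library, and I must then find and test another stock. The sample sheet waits for that answer.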